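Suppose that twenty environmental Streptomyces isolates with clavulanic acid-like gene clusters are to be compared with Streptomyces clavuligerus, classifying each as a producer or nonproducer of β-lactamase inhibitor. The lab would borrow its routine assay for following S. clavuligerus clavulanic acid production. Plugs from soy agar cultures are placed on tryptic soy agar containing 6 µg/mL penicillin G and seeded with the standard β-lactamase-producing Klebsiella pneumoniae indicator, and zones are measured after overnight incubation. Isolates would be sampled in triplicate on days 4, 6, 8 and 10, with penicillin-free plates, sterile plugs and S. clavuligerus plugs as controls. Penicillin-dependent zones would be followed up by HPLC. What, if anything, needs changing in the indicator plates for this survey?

A zone forms where enough inhibitor diffuses from a plug to let penicillin stop the indicator. Each component must therefore work for unfamiliar isolates, which may make far less inhibitor than S. clavuligerus.

The soy agar could itself affect the lawn, but sterile plugs test that. Live plugs may deliver unrelated antibiotics, but penicillin-free plates reveal those, and HPLC checks whether a penicillin-dependent zone reflects clavulanic acid. Tryptic soy agar could alter further production by the mycelium, but the plug already carries what accumulated during culture, and four sampling days reduce the chance of missing a transient peak.

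Penicillin remains. Besides revealing inhibition, its concentration sets how complete that inhibition must be. Penicillin G penetrates the Klebsiella outer membrane poorly, so even without β-lactamase activity, the inhibitory concentration is expected to be several to tens of micrograms per millilitre. At 6 µg/mL there is probably little margin, and nearly all the enzyme must be disabled before growth stops. At a higher concentration still tolerated by the indicator, partial inhibition should suffice.

Routine success shows that 6 µg/mL works for S. clavuligerus, a strong producer. It does not establish detection at a tenth or a hundredth of that output. A weak producer could give no zone in every replicate while all the controls behave correctly. Since only positives reach HPLC, that error would pass directly into the classification.

The penicillin concentration should therefore be reset for sensitivity. Too much would thin the lawn, and the limit depends on the strain and inoculum, so it needs one preliminary titration.

Before the survey, test a clavulanate dilution series on plates containing, for example, 0, 6, 20, 60 and 120 µg/mL penicillin G, using the routine inoculum. Adopt the concentration that detects the least clavulanate while preserving a confluent lawn, which is expected to be above 6 µg/mL. Keep the remaining design, and report negatives as producing no inhibitor detectable at that measured limit.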